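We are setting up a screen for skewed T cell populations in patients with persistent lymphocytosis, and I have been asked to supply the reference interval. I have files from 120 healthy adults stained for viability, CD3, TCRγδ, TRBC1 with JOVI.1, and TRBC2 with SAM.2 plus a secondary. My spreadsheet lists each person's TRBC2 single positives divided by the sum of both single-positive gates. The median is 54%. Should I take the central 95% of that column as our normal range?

First reopen the files and look at the cells that stained for neither chain, which your spreadsheet hides. SAM.2 can leave real TRBC2+ cells in that quadrant. Imagine 100 cells, of which 38 carry TRBC1 and 62 carry TRBC2. If you detect only 44 of the latter, your formula returns 44/82, or 54%. Because the loss varies by person, it could both shift and widen your interval.

1. Regate on viable singlet lymphocytes that are CD3+ and TCRγδ−, and export all four quadrants.
2. Run controls showing that JOVI.1 keeps its brightness in the full panel and that the secondary detects SAM.2 alone.
3. Look for two well-separated populations, with around 1–2% of cells positive for both chains and about 3% or fewer positive for neither. Direct TRBC2 counts should come within a few points of the TRBC1-negative share. Experience with SAM.2 differs between laboratories, so let this check decide.
4. If TRBC1 is sharp but double negatives are plentiful, try JX1.1 or KFNM on several healthy donors against the same criteria. Rerun the reference samples with a reagent that passes. No fixed correction factor can repair a donor-dependent loss.
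5. Express each validated TRBC2 count as a percentage of all αβ T cells, then take the 2.5th and 97.5th percentiles.
6. Test patients with the identical two-chain panel and gates. Investigate any large double-negative population separately, since tumors may display neither chain.

Meanwhile, healthy files with two clean TRBC1 peaks can give a provisional picture. Divide the cells below the valley by all αβ T cells and mark the result as inferred TRBC2 usage. Do not screen patients that way. Receptor-negative tumor cells would be counted as TRBC2+, and TRBC1 alone can produce misleading dim subsets even in people without T cell cancer.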